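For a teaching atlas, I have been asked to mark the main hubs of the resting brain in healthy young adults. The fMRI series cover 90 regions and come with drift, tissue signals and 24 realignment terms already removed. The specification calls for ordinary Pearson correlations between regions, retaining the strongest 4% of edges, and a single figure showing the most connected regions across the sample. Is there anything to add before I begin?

My first thought is whether this needs a second pipeline with global signal regression. I would want one for global metrics from graphical lasso in a sample like this, because at roughly 5–25% density those metrics stay tied to head motion and prior regression weakens the tie. That matters when differences between people might really be differences in how still they lie. I would also want both versions for hubs in full-correlation graphs above about 6% density, where regression moves the hubs.

This specification, though, is for full correlation at 4%. That is below the range in which regression shifts the hubs, so I can expect much the same map either way. The only product is that map, and I am not relating a global metric to anyone's traits or group.

I'll go ahead as specified. Of the 4,005 possible edges, I'll keep each person's strongest 160, count the connections at each region, average those counts over the sample, and draw the top-ranked regions from the series as supplied.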